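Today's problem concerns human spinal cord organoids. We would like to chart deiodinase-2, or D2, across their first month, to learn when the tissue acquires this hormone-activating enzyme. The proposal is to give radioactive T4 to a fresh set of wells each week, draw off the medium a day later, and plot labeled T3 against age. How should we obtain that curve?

A T3 count in the medium is the end of a journey. T4 enters a cell, meets D2 and loses an iodine, and the product must then survive and get out. Your curve would reflect every one of those steps.

We know this can mislead in cerebral organoids. At day 20, those grown from male iPSCs under one protocol release no measurable labeled T3, yet convert T4 once sonicated. Perhaps the cells keep the hormone, perhaps deiodinase-3 destroys it, or perhaps they make little while intact. For spinal cord, take that as a reason to pair the medium with a sonicate at each age.

Here is the bench work. Purify outer-ring ¹²⁵I-T4 over LH-20 on each assay day. Pool only organoids of identical age, rinse them in cold PBS, and sonicate on ice in 0.1 M PBS with 0.25 M sucrose and 1 mM EDTA. Determine the protein concentration.

Your substrate is 0.5 µM T4, accompanied by 10 nM unlabeled T3 as a competitor for deiodinase-3. That recipe works in cerebral sonicates, though the competitor isn't proven to help. For a first attempt, put 50–100 µg protein, 100,000 cpm and 20 mM dithiothreitol in 200 µL, and allow one to three hours at 37°C. Always carry tubes without tissue. Try quenching with two volumes of cold methanol, spinning, and diluting the supernatant in 20 mM ammonium acetate for radiochromatography.

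Your pilot should show linear product formation, consumption below 20%, and about as much labeled iodide as T3. The peak may be small, with conversion around one percent or lower. If it is hard to tell from the blank, repeat the pilot at 1–2 nM T4, then hold one concentration across all ages.

For the rate, subtract the blank from T3's share of the counts, and double it, because half the label departs as iodide. Multiply by total picomoles of T4, and divide by milligrams of protein and by hours. Plot those values against age, and label the axis as enzyme capacity.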